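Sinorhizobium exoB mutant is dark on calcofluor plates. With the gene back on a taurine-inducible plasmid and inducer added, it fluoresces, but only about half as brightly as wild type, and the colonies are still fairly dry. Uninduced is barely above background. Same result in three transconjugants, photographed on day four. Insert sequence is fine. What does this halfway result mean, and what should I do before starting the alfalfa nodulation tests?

You have partial complementation, most likely because the construct makes too little ExoB to restore full succinoglycan production. Three matching transconjugants argue against a bad clone, and the response to taurine shows that the gene works.

First, try a taurine series from zero to several times your current concentration, spotting equal densities alongside wild type and mutant carrying empty vector. Photograph on days three to six at a fixed exposure. If brightness and mucoidy rise with dose, expression is limiting. The cells can consume taurine, so induction may also fade as plates age. If wild type dims too, suspect the medium or antibiotic. If the response plateaus, check the ribosome binding site and start codon, then consider polarity or a second mutation.

I'd also clone exoB with its native promoter into a stable, low-copy vector now. That is better for alfalfa anyway, because you can't count on taurine reaching bacteria in infection threads. If it also falls short, try a clone covering the neighbouring genes, or transduce the mutation into a clean background.

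Partial production may be enough for nodulation, so include the taurine strain, but a negative would be hard to interpret. Run wild-type, empty-vector and uninoculated controls, and score pink nodules and shoot weight at four to five weeks, since exo mutants still form white, empty nodules.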